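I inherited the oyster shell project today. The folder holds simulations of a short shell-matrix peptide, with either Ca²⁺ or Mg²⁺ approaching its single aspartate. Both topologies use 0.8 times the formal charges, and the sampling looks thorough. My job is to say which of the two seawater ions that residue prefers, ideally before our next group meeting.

Would plain acetate give me the same answer? At 0.8, Ca²⁺ can bind carboxylate too weakly while Mg²⁺ behaves reasonably, so around 3 kJ/mol toward Mg²⁺ could come from my parameters. Longer runs won't remove that.

I'll tune each ion separately until its standard acetate binding free energy agrees with experiment, trying 0.85 for Ca²⁺ and 0.80 for Mg²⁺, with partners scaled to match and boxes neutral. Then I'll rerun the peptide and see whether its preference clearly exceeds acetate's. Since 0.85 lacks validation on proteins, I'll leave small differences undecided.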